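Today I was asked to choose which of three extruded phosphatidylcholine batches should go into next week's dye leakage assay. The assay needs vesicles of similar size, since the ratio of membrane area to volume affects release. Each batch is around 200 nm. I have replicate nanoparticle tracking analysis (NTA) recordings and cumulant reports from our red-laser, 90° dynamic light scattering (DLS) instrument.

My choice depends on width, so I'll fit each NTA distribution by iterative maximum likelihood and leave it number-weighted. From bin fractions pᵢ and diameters dᵢ, I'll compare m = Σpᵢdᵢ with the cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m² with the polydispersity index (PDI).

Thin-shell conversion to intensity weighting is tempting, but it hardly reconciles the means and typically leaves RV about 40% below PDI. That could send a broad batch into the assay looking uniform. I'll pick one only if its unconverted RV and PDI are both low.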